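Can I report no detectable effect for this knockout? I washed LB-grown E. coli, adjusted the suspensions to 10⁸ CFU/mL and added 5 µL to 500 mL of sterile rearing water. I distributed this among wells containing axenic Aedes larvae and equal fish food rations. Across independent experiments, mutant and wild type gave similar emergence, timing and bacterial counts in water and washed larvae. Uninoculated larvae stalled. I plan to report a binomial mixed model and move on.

Yes, go ahead. A normal result is doubtful when larvae begin in water holding something like 10⁸ CFU/mL. They digest that mass of broth-grown cells, which probably supplies nutrients that cover for the missing pathway.

In your experiment, 10⁸ describes only the stock. Your 5 µL contained 5 × 10⁵ CFU, and spreading that through 500 mL gave 10³ CFU/mL. Almost all the bacterial biomass your larvae consumed therefore grew in the wells, on their own diet. Your counts also show that the mutant grew and colonized comparably, and the stalled controls show that development depended on bacteria.

Fit the model as planned, with adulthood as the response, strain as a fixed effect and independent experiment as a random effect. Give the estimated strain difference with its confidence interval, so readers can see how large an effect remains compatible with your data. Include development times, bacterial counts and the starting density in the wells. You can then state that the deletion had no detectable effect on development with this diet under these rearing conditions.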